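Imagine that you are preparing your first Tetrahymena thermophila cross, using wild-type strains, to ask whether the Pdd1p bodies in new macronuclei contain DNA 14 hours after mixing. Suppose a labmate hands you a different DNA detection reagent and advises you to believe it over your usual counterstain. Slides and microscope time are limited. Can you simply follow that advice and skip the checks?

If that tube holds an anti-DNA antibody, the advice is sound, but you still need two control slides. Between 14 and 16 hours, these bodies contain DNA and stain intensely with such an antibody while looking weak with DAPI. You can rely on that, and you should never call them empty from DAPI alone. What you must establish is that the fluorescence on your own slide comes from DNA, because the result is not guaranteed for every antibody or fixation.

First, fix at about 14 hours. Do not let the collection drift, since most exconjugants have no Pdd1p staining an hour later.

Second, stain for Pdd1p and with the anti-DNA antibody, using DAPI to find the nuclei. Pick out the bodies as discrete Pdd1p foci before you look at either DNA label.

Third, prepare the controls alongside. Treat one slide with DNase to test whether the signal depends on DNA. Leave the anti-DNA antibody off the other to reveal background or spillover from the Pdd1p label. Image everything at the same settings. Both controls should lose the signal, and if either keeps it, find the source before going further.

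Fourth, for supporting evidence, hybridize a Cy3-labeled Tlr1 probe and then immunostain for Pdd1p. This eliminated element collects into foci at 12–14 hours and is gone at around 16. Finding it in a body tells you that it is present, though not whether it has been cut out or how much other DNA accompanies it.

Finally, write down how strongly the bodies stain compared with the nucleus around them. Concentrated DNA is one possible reason for a bright signal, but easier recognition of cut or exposed DNA is another, so keep concentration out of your conclusion.

Take your labmate's antibody, then, and put both controls in the first run.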